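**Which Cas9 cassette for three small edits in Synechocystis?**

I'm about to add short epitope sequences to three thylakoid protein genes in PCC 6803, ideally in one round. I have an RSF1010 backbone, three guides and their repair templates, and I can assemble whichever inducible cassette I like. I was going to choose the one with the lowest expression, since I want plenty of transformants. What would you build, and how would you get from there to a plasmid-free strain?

**Best answer**

The usual approach is to turn Cas9 down, often with a degradation tag, but that solves only half the problem. You also need enough activity after induction. In PCC 6803, tagged Cas9 can make a short insertion at rbcL, yet it rarely edits any site when three are targeted together. Most likely it leaves too little enzyme to edit every chromosome copy. Here is what I would do.

1. Drive untagged Cas9 with Ptrc, its full leader and theophylline riboswitch B. This choice matters most. The leader comprises the 5′ untranslated region and a constant region. Copy it along with the promoter, since it could be what accounts for the better output and switching. The stronger, leakier riboswitch E* behind a weakened Ptrc is less versatile and gives few transformants with some guides.

2. Put that cassette on your RSF1010 backbone with the repair templates and weakly expressed guides. Include MazF under nickel-inducible PnrsB for later plasmid removal. MazF gets an LVA degradation tag, while Cas9 gets none.

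3. Select transformants without inducer.

4. Plate fresh colonies directly on 0.25 mM theophylline, and plate some without it for comparison.

5. After 10–14 days, screen green, unbleached colonies by PCR for the insertion and loss of the wild-type allele at each site. Allow for plenty of screening, because this design is a partial solution and complete triple edits are few even after a second induction.

6. If little killing occurs, compare genotypes from the two sets of plates before dropping a guide. Induction usually kills most cells, but at nblA, for example, editing begins without inducer and most cells survive fully edited.

7. Plate fully edited clones on 10 μM nickel without the selecting antibiotic. Roughly a quarter to three quarters of colonies will be cured, so confirm plasmid loss by PCR.

Freeze a clone that has all three insertions, no wild-type bands and no plasmid.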